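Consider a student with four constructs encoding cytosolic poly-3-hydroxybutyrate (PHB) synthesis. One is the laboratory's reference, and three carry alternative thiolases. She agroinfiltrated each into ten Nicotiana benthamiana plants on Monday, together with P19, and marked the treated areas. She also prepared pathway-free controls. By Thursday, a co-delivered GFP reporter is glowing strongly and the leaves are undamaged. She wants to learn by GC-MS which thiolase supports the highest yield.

Strong fluorescence shows that gene delivery succeeded, but it does not show that the leaves are ready. Transient expression typically crests at three to five days and has largely faded after a week. PHB in the cytosol lags well behind and may be undetectable throughout that crest. A Thursday harvest, however attractive as a precaution against toxicity, could therefore yield four indistinguishable blanks.

Counting Monday as day 0, the student should grow fresh cultures for Saturday, day 5, and infiltrate identical mixtures into the marked areas, including those on control plants. On day 13, the Sunday of the following week, she should note any injury and freeze weighed samples of about 100 mg. She can rank the thiolase constructs provided that her reference lies above both the control signal and the quantification limit.

This timetable is serviceable but has not been optimised. Dropping the second infiltration or sampling earlier calls for a pilot first. Nor should it be assumed necessary for plastid-targeted pathways or for soluble products such as citramalate.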